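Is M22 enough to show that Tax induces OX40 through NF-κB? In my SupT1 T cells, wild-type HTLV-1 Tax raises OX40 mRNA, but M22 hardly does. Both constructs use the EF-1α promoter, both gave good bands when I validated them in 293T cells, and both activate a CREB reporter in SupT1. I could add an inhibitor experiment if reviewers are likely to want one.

You still need to know how much M22 protein your SupT1 cells contain. Tax relies partly on NF-κB activity for its stability in T cells, so a mutant unable to activate the pathway may turn over several times faster. Results vary from lab to lab, so test your line.

Your controls would miss this. EF-1α cannot prevent protein degradation, 293T cells can express such mutants almost normally, and a CREB reporter can look healthy with little Tax. Adding an inhibitor or dominant-negative IκBα risks repeating the same bias.

Take protein and RNA from one harvest, and quantify Tax without saturating the blot. If M22 is low, step the wild-type plasmid down, filling with empty vector, until its protein levels bracket M22's. Use the resulting curve to find the wild-type OX40 fold change at M22's abundance.

Now divide (M22 fold change − 1) by (matched wild-type fold change − 1). Much less than one supports your model, whereas roughly one means low protein could account for the defect. If that little wild-type Tax barely induces OX40, the comparison cannot answer your question.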